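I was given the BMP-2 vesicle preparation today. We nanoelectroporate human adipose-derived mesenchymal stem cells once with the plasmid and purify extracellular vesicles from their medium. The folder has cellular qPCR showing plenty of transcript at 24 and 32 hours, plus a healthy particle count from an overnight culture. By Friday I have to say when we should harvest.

I must measure transcript in the vesicles themselves from the outset, collecting and replacing medium every 4 hours through hour 32. Their mRNA can peak with the cells' near hour 8, before release peaks near 12, then plunge while expression and secretion still look excellent. Waiting for packaging could cost me the best material. I'll measure copies, M, and particles, N, per interval, track ΣM and ΣM/ΣN, and stop when I'm mostly adding particles. I'll propose 0–16 hours provisionally, since those timings are thinly supported and our cargo may differ.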